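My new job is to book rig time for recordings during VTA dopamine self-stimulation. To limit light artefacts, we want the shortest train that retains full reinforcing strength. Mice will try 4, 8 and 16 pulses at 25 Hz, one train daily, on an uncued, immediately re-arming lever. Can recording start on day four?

That timetable rests on an undemanding screen, and weak candidates score well wherever a little activity earns full marks. Poor bacterial transporters can rescue a selection strain yet fail under native conditions, possibly because selection sets a lower bar. Four pulses could similarly drive top-speed pressing, and I'd commit our recordings to a weaker reward.

I'll book pilot days first. Immediate re-arming can mask differences that a 1 s lockout from train offset reveals, so I'll compare 0, 1 and 3 s. Labs differ: mice can flag at 3 s, while rats can continue at 20 s. I'll also allow sessions at 5–10 presses per reward, which can separate frequencies in rats, and fix the recording date afterwards.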